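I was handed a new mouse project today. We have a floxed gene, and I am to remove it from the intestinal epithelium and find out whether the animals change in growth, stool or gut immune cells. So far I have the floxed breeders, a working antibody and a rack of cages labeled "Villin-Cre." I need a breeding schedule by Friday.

The usual move would be to use the Cre on the rack, confirm a deletion band and fill cages. But that band appears even when many crypts never recombine, and their normal epithelium probably absorbs and secretes enough to hide a phenotype. Lsd1 is my warning. Tg(Vil1-cre)20Syr can miss a tenth to two-fifths of the lining and give healthy mice, while JAX 021504 deletes throughout and gives underweight mice with diarrhea.

So first I will trace that cage label to an allele. If it is the patchy line, I will order 021504 despite the delay. I will cross to fl/fl and put Cre-positive fl/+ pups back to fl/fl, expecting one knockout and one Cre-negative fl/fl control in every four.

Then the schedule needs a pause. Several of the first knockouts will go for Swiss rolls of duodenum, jejunum, ileum and colon, stained for my protein, with the stroma showing that the stain worked. For every segment in every mouse, I will divide positive crypts by all crypts scored. Nobody knows a safe cutoff, so I will expand only near zero. Repeated patches mean another driver, although I could keep the mosaics for cell-autonomous questions.

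I will have pups on the balance by two weeks, ahead of solid food, and score crypts again at the end. If my gene is needed for Paneth cells, as Lsd1 is, leftover lysozyme staining will be another clue.

For an adult cross-check, I will validate Villin-CreERT2 separately, gavage both groups with 2 mg of tamoxifen a day for five days, and wait four weeks or more. That cannot replace lifelong loss.

I should remember that masking is inferred from a single gene, strain background may matter, and other groups get mixed results. I have to check my allele myself.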